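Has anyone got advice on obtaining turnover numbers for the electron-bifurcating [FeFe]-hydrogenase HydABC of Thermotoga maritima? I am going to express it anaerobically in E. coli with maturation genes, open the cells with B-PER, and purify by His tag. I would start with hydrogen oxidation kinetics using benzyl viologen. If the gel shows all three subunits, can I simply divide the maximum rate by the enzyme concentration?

A hydrogenase can come off a column as protein while retaining almost none of its activity, and your calculation would count every dead molecule as a working one. Caldanaerobacter HydABCD does this after B-PER extraction, ending up more than forty times slower in dye assays than when sonicated with DTT and FMN. HydABC is similar enough to warrant suspicion, though it could prove hardier.

Before any kinetics, put half a pellet through your B-PER procedure. Suspend the remainder in 50 mM Tris-HCl at pH 7.5 with 150 mM NaCl, 25 mM imidazole, 1 mM DTT, 2 mM FMN, lysozyme and DNase I. Sonicate at 20% amplitude for 40 minutes, cycling 5 seconds on and 5 off. Give both portions nitrogen-saturated buffers and argon flushes. Assay the cleared extracts with hydrogen and benzyl viologen, subtract nitrogen controls, and normalise to protein. If your resin is compatible, also see whether fresh dithionite improves stability.

Should B-PER come out clearly lower, base your kinetics on the full sonication procedure. Otherwise proceed with B-PER and confirm that activity carries through purification.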